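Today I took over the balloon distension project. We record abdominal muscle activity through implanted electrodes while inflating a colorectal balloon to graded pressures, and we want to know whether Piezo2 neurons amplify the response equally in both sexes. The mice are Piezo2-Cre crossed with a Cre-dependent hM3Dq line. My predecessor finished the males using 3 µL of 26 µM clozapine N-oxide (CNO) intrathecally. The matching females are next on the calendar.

A quick run would mistake respiratory distress for a sex difference in colonic sensation. That intrathecal dose can leave females of this cross struggling to breathe within half an hour, and my electrodes would pick up the effort. Changing the instrument doesn't change where the receptor is expressed. Nor can I fall back on a small systemic dose, since breathing trouble begins around a hundredth of the male dose.

I'm cancelling those sessions and starting both sexes afresh with Piezo2-Cre mice that carry no hM3Dq allele. I'll put retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic muscle at four sites and wait two months. Then I'll run distensions before and within one to two hours after 2 mg/kg intraperitoneal CNO, monitoring breathing closely. Histology should show mCherry in T13–L2 and L6 ganglia, but not L4.

The new males will show whether activation works, and I'll test the sex-by-treatment interaction. Females may stay unchanged despite good expression, which wouldn't warrant more drug. That expectation rests on limited saline infusion data, so I need a balloon pilot.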